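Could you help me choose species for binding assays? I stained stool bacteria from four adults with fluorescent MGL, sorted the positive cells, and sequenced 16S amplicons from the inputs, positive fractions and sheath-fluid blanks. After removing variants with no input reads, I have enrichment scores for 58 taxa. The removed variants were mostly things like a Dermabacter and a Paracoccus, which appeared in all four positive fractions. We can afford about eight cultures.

Reserve cultures for the Dermabacter and Paracoccus alongside your top scorers, unless your blanks contain them at similar levels. Sorting can lift rare binders above the detection limit, so recurrence in four positive fractions deserves a test. Even a stray skin or water cell may have been sorted because it binds. List both separately and unscored, since any pseudocount would dictate their rank. Stain pure cultures with MGL, and require inhibition by 100 mM GalNAc and, separately, 10 mM EGTA. Report any that pass as binders detected only after sorting, leaving their origin open.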